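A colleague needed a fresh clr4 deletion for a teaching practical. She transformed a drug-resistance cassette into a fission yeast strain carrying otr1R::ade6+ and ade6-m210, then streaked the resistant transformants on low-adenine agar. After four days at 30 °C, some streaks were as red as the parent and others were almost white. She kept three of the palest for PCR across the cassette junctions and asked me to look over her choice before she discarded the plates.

Her choice is sound. Taking the palest colonies becomes risky when the endogenous ade6 locus carries the deletion allele ade6-DN/N. In that background, clr4∆ stays distinctly pink despite having no H3K9 methylation. Anything whiter may have a chaperone, transcription or pigment defect, so one would keep the pinks that match a known clr4∆ strain.

Her strain, however, carries ade6-m210. With this missense allele, losing Clr4 gives a pink so faint that it is often called white. The almost white streaks are therefore just what a correct deletion should produce, while the red ones probably took up the cassette elsewhere and still silence the reporter. She has no reason to go back for darker pink transformants.

She should run the junction PCR as planned, check that the clr4 coding region is gone, and freeze the confirmed isolates. Laboratories do not all report the same shades for these alleles, so it is worth checking a confirmed isolate beside the parent on the agar the class will use.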